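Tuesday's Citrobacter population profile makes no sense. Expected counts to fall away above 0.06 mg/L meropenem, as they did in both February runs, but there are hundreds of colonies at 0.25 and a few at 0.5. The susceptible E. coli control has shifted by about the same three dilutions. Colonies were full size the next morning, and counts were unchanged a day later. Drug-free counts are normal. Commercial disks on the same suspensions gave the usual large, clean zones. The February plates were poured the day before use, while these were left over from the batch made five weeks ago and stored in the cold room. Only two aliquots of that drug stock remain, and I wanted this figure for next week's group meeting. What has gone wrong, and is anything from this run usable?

The meropenem has almost certainly degraded during five weeks in agar, which happens even in the cold. Your control shifted as far as the Citrobacter, while disks on the same suspensions behaved normally, so the fault lies with the plates. Three dilutions suggests roughly an eighth of the activity remains, making your 0.25 and 0.5 mg/L plates behave like 0.03 and 0.06. That fits February nicely.

The drug-free counts and disk results are usable, but the profile isn't, and those colonies are no evidence of heteroresistance. Don't rescale the axis, because the loss may differ between plates.

You can still repeat it before the meeting:

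1. Discard the old plates and streak both organisms from frozen stocks, rather than from Tuesday's survivors.
2. Thaw one aliquot on the day you pour. This run doesn't implicate the stock, and it is probably fine if kept at −70°C or below. If it was at −20°C or previously thawed, make fresh stock from powder, correcting for potency.
3. Add the drug to agar cooled to about 50°C, and use the plates that day or the next. You need very little, as a twofold series from 0.008 to 1 mg/L at 100 mL each takes about 0.2 mg.
4. Match February's inoculum and reading times, and include the E. coli control. Its return to the February cutoff confirms the diagnosis.
5. Run a broth MIC from the same aliquot with E. coli ATCC 25922, expecting 0.008 to 0.06 mg/L. If both that and the plates read high, replace the stock. If only the plates do, check agar temperature and dilutions.

Order powder now if you have none, so the last aliquot isn't your only backup. Should the repeat run late, show the two February profiles and say that a third replicate is under way.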